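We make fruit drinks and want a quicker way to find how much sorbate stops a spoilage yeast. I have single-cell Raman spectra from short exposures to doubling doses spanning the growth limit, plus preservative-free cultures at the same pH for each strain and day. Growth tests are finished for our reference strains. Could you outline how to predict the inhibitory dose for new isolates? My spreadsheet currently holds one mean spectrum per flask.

Go back to the individual spectra and subtract the matching preservative-free mean from each. Antibiotic-treated bacteria near their growth limit can shift both ways along one signature, or stay still, which flattens means and defeats linear models. Whether sorbate does this to yeast needs checking, so plot per-cell principal component scores.

If treated cells straddle the controls, fit a radial-kernel support vector machine to untreated versus inhibited reference differences. Label new cells individually and take the lowest dose with an affected majority, validating against growth on separate days. If one direction dominates, your means may serve.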